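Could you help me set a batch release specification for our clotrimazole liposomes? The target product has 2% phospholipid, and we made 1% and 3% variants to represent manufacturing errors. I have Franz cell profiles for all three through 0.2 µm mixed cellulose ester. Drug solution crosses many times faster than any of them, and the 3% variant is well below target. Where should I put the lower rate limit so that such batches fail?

Hold off on the limit until you know what makes that variant slow. Lipid-rich vesicles can associate with a membrane, so your specification might end up tracking filter behavior. The fast solution offers no reassurance, as an interfering membrane can produce that very contrast. Here is what I would do.

First, add at least one material of the same pore size, such as PTFE. Run all three batches on old and new membranes in about six cells apiece. The 3% variant matters most, since leaner batches can agree while it diverges. Include clotrimazole dissolved at product strength in the product's solvent.

Second, presoak the membranes in receptor medium. An hour in 50% ethanol can wet hydrophobic PTFE, but verify wetting if your medium is more aqueous.

Third, collect samples over about eight hours. At each point, multiply concentration by receptor volume, add sample volume times the sum of earlier concentrations, and divide by area. Fit the linear portion against the square root of time. Take the slope as the rate, and square the horizontal intercept for the lag.

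Fourth, snip every spent membrane into ethanol, sonicate for 15 minutes and assay the clotrimazole. Include the solution cells, where extraction can expose binding that rates miss.

Fifth, divide each donor's rate on one membrane by its rate on the other, and attach a confidence interval. If those ratios differ by more than replicate noise, or the batches swap places, a membrane is contributing to your batch differences.

Sixth, discard any material showing slower release, longer lag and more retained drug together. Keep one with little retention and short lags for every batch, and check its receptor fluid for lipid, because leaking or disrupted vesicles can exaggerate release. There are no established universal thresholds for these checks.

Finally, derive your limit from representative target batches on that membrane. Consider an upper limit too, because the 3% variant may turn out to be fast.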